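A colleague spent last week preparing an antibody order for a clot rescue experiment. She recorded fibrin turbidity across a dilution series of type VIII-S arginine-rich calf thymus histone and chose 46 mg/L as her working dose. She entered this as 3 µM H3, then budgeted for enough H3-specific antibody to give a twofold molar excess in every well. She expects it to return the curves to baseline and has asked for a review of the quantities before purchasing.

This order would buy antibody against a protein that is probably scarce in her wells. Type VIII-S appears to be mainly H4 and H2 variants, which could keep acting after all the H3 was blocked. She should record her dose as 46 mg/L mixed core histones, note the lot, and establish a new working dose with recombinant H3 before ordering. Evidence on composition is limited to one laboratory, so she should check her powder by LC-MS/MS plus a gel or immunoblot. Turbidity responses are too inconsistent to tell her what it contains.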